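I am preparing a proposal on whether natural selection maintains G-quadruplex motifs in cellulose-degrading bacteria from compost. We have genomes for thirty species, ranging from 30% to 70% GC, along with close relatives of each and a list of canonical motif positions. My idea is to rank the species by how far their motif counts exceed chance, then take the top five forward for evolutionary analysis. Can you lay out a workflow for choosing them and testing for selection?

Your shortlist depends on the distance over which you randomize. Low-GC genomes often carry their motifs in G-rich patches a kilobase or more across. Genome-wide randomization removes these and understates chance counts, so your top five could simply be the patchiest species. Be prepared for most apparent enrichment to disappear once local composition is retained.

1. Make about 1,000 baseline randomizations per species, preserving each contig's dinucleotides. Avoid length × (GC/2)^12, which runs too low at low GC and too high at high GC, distorting your ranking.

2. Make another 1,000 by shuffling non-overlapping 1-kb windows, again preserving dinucleotides, and joining them back in order. Use this set to choose species.

3. Scan both strands of all real and randomized sequences identically. Compute p = (1 + randomizations at or above the observed count)/(1 + total randomizations), allowing for multiple testing. Rank the supported species by log2((observed + 0.5)/(null mean + 0.5)) and show raw counts. Accept fewer than five if necessary.

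4. Rerun with 200-bp windows to see how stable the ranking is. The 1-kb size is a working choice, and smaller windows may absorb true excess because motifs supply their own guanines.

5. Exclude the motifs and measure the density of runs of at least three guanines in 200-bp bins out to 1 kb, divided by the genome average. Ratios well above one show that the baseline is unsuitable.

6. Find motif sequences that recur within a genome, and check whether the excess persists when each counts once.

7. Test selection separately, since enrichment cannot establish it. Align orthologous regions from the relatives, and ask whether guanine runs inside motifs remain intact more often than other guanine runs in those same regions. Shared motifs alone are insufficient.

In the proposal, note that species you drop may still have functional motifs, and that none of this demonstrates folding in cells.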